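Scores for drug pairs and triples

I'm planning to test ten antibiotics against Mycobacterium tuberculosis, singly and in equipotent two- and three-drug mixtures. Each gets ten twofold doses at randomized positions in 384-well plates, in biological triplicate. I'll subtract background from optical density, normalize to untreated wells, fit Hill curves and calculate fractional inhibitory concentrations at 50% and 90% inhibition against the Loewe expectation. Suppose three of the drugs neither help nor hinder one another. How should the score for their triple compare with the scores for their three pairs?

Loewe additivity treats non-interacting drugs as though they were dilutions of one another. At a chosen level of inhibition, you divide each drug's concentration in the mixture by the concentration that gives that inhibition alone, and add the fractions. For an additive mixture, the sum is one however many drugs it contains.

An equipotent pair therefore reaches 50% inhibition with each drug at half its own IC50, and a triple does so with each at a third. The third drug brings no automatic improvement in score, because the expectation already includes its contribution.

One might wonder whether different Hill slopes spoil this, since a mixture balanced at IC50 may be unbalanced at IC90. That changes the share each drug contributes, but the shares still sum to one, provided you use each drug's own IC90 and its actual concentration in the mixture. Small errors in achieving equipotency are handled in the same way.

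Twofold dose spacing and curve fitting will produce some scatter, usually more at 90% inhibition, where the curve is flattening and optical density is close to background. That gives no particular reason for the triple to rank above or below its pairs.

Taking "neither help nor hinder" in the Loewe sense, the triple and all three pairs should have the same score within experimental error: an FIC of about 1, or a log2 FIC of about 0, at both inhibition levels.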